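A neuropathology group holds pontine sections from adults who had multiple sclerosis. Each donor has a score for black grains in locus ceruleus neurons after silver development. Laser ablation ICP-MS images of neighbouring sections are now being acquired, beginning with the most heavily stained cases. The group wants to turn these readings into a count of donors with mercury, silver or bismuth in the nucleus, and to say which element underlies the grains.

Grains arise when reactive inorganic deposits catalyse silver deposition, a process called autometallography. A map arises when a laser samples tissue and a plasma breaks it into ions, whatever compounds were present.

For a given metal, let R be the reactive amount and U the undevelopable amount. Staining occurs when R exceeds a tiny threshold, a. Mapping succeeds when R + U exceeds a much larger threshold, b.

A negative stain establishes R < a but places no bound on U, so it cannot predict a blank map. Conversely, R can exceed a while R + U stays below b, giving grains alone. Hence neither test can screen for the other. When both are negative, metal is merely undetected. When both are positive, one element's R may produce the grains while another's U produces the map.

The procedure follows from these relations.

1. Test every donor both ways, using adjacent 7 µm sections and the same side.

2. Assess R by recording the percentage of neurons with ten or more grains. Include a known positive and a counterstain-only slide for neuromelanin.

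3. Assess R + U by mapping silver-107, mercury-201 and bismuth-209 at 50 µm, adding phosphorus for cellularity and locating the nucleus from the stained slide.

4. Judge maps independently against blanks and surrounding tissue. Demand anatomical signal, discount cut edges, and test doubtful silver against silver-109 and processing blanks.

5. Count all four outcomes. The fraction of misleading negative stains is f = ablation-only / (ablation-only + double-negative). Give it a binomial interval.

6. Before attributing grains to silver, restain an adjacent section after silver removal with potassium cyanide, under cyanide safety procedures. Lost grains favour silver, and retained grains favour mercury or bismuth.

Plan for f to be about one half or higher, mostly through silver. Support for that value is limited and specific to this nucleus, so rely on your own estimate. U remains an inference until speciation confirms it.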